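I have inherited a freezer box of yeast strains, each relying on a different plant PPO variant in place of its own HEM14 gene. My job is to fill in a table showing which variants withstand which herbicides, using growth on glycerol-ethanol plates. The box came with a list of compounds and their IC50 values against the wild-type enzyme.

What would make a growing spot meaningful? Wild type would have to fail on the same plate. I can't assume that from these IC50 values, since intact yeast may need a few hundred times as much compound.

One medium would be convenient, but saflufenacil works better in acid and carfentrazone works better around pH 6–7. I'll therefore give every herbicide its own wild-type titration, in doubling steps at pH 3 and pH 6. I'll build around 500 µM for saflufenacil, expecting pH 3 to win, and 100 µM for carfentrazone, expecting pH 6. Those numbers have only limited qualitative support, so my plates get the final say. I must remember to acidify after the autoclaved agar cools.

Once wild type is nearly gone, I can bring in the variants, with about four biological replicates and solvent controls at each pH.

My table also needs an "uninformative" category. Even something as potent as fomesafen may never stop the yeast, and I'll send any such compound for enzyme or plant testing.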